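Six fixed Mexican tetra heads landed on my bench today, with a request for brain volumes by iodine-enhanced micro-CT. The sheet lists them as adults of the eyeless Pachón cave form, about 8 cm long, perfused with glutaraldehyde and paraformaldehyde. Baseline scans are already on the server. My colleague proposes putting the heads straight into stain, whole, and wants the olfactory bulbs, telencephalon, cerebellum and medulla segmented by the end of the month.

These images get their contrast from iodine diffusing into tissue and absorbing X-rays there. Anything that gathers a great deal of it also filters the softer photons from the beam, which can leave dark bands in the reconstruction. In an ordinary fish head the lenses do this, and that is when I would remove them before staining.

But these are adult eyeless cavefish. Their lenses degenerate early in development, so there is no pair of dense spheres flanking the forebrain. Cutting into the orbits would gain me nothing. My colleague is right, and the heads go in whole, with their skulls unopened.

1. I'll give each head 50 mL of 1% iodine with 2% potassium iodide (w/v) in water, stirred at room temperature and changed every day. Four days is my opening guess.
2. I'll run one head ahead of the others and scan it at each change, holding the settings constant.
3. Matching scans of air and water will let me convert each grey value g by HU = 1000 × (g − g_water)/(g_water − g_air).
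4. I'll align each scan with its baseline and give it the routine look for image faults.
5. I'll lay line profiles across the four requested regions, keeping off the ventricles, and log edge steepness, the mean difference between brain and cavity, and the interquartile range inside the brain.
6. I'll call it finished when the last region to stain is sharply bordered, stands out well and has a range that has started to fall. A sagging centre probably means it needs longer, though myelin affects the shape too. I'll also watch that the front doesn't overstain while the back catches up.
7. The other five will follow that schedule, and then I'll segment them.

Alongside the volumes I'll give each region's shrinkage, 100 × (initial width − final width)/initial width, since unbuffered stain can take roughly a sixth off a width.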